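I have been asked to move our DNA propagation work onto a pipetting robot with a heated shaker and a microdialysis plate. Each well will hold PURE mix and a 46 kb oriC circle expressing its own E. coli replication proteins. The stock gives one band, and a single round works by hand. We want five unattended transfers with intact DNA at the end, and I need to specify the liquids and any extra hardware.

Most people would begin by ordering a droplet module, reasoning that fast-replicating deletion circles must overrun any well where proteins are shared. But my stock appears clean, so those circles would first have to form, probably by breakage and religation. Limiting their formation may be enough for five rounds, in a plate as in a tube.

I will put 8% (w/v) dextran 200,000 in both the reaction and reservoir at every transfer. Each well gets 10 µl at 50 pM template, against 150 µl across a 6–8 kDa membrane, with nine hours of shaking at 37°C. The robot must pipette these viscous liquids slowly.

During a supervised first run, I will set each dilution to full-length supercoiled output divided by input. Dextran-free wells will run alongside for at least three rounds, since early lanes may match. I want steady amplification, no growing lower bands, and an unchanged final sequence.

The mechanism is unproven, and my plate needs its own check. A much longer program might still justify droplets.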